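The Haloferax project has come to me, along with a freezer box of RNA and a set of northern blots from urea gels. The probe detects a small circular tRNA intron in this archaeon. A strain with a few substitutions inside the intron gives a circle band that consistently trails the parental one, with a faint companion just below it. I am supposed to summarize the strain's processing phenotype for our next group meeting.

I need junction sequences from both strains before I name any phenotype. I will predict the two circles with the normal boundaries, reverse transcribe the stored RNA, and amplify with back-to-back primers that avoid the substitutions. Then I will align the sequences to each strain's precursor and look for acquired exon bases or missing intron ends. I will cut out the faint companion and process it separately, since a bulk read could bury it.

It would be easy to call the trailing band a longer intron and the companion a second splice product. But a closed RNA may keep some structure in urea, and changing a few bases could alter its mobility at constant length. Both bands might carry the same junction.

The evidence for this behavior is limited, and archaeal endonucleases rely on local structure at the splice sites, so I cannot assume the cuts are unchanged either. If the reads match, I will offer conformation or modification as hypotheses. If they are not back by the meeting, my slide will show slower migration of unknown cause.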